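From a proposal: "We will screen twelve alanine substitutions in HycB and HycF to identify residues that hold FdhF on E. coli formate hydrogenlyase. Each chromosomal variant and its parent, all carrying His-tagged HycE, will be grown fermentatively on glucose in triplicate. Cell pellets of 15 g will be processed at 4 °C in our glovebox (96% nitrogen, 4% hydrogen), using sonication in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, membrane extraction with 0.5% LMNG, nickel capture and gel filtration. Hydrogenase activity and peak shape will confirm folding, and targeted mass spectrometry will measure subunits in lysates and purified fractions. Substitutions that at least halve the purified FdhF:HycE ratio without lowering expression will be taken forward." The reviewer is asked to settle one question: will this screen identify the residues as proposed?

The screen can detect weakened binding only if the parent complex still carries FdhF after purification. Several other concerns are already covered. Reduced expression would appear in the lysate measurements, gross misassembly should disturb activity or peak shape, and the tag is common to all strains. Single alanines may be too mild to matter, but that is an ordinary limitation of scanning.

The purification itself needs more thought. Nickel capture through HycE followed by gel filtration suits a stable hydrogenase core. FdhF, however, is a loosely attached peripheral subunit, and it must survive dilution, detergent and two columns with no free pool to replace what dissociates. Neither folding control would reveal its loss, because a core lacking FdhF can retain hydrogenase activity and elute as a clean peak.

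The glovebox might seem to protect against this, since it prevents oxygen damage. Yet its 4% hydrogen, harmless to most proteins, is a substrate for this one. HycE can oxidise it and reduce the iron-sulfur chain running through HycF and HycB towards FdhF. The complex may therefore spend the entire preparation in a reduced state, without its normal formate supply. Whether this loosens FdhF is not established by the proposal, but preserving the metal centres does not guarantee preserving the interface, and no parental occupancy is given.

If the parent retains only a trace of FdhF, true contact mutants and neutral substitutions will all sit near background. Sensitive mass spectrometry would still return ratios, but a twofold difference could reflect handling or carryover. Triplicates would not restore the missing range, and thirteen strains would consume 39 large preparations before that became clear.

The screen should therefore not be relied on to identify the residues as written. Confidence is high that its essential baseline is unsecured, and only moderate that FdhF loss will actually defeat it. Approval should depend on first purifying the parent from split material, with and without hydrogen, and measuring the molar FdhF:HycE ratio at each step. The variants should proceed only under a condition that reproducibly retains enough FdhF for a halving to be unmistakable.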